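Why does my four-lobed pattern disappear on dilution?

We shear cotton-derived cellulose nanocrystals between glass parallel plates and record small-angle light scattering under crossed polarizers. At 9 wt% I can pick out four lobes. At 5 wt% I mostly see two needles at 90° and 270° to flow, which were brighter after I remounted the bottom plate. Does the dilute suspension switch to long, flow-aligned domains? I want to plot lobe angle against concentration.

The needles changed when you remounted the plate, which probably put a different patch of glass in the beam. The fixture can produce such needles even under crossed polarizers, and they could be burying weak lobes at 5 wt%.

Test this with an empty cell, keeping beam position, polarizers, exposure, and gain as before. Take pictures at several bottom-plate angles around a full turn, since one position may happen to be clear. If needles appear, clean the glass or find a clear position and repeat your measurements. Dust is a plausible cause, though an unproven one.

For leftover artifacts, set sector widths from the empty-cell pictures and omit those same pixels at every concentration. Then plot intensity against azimuth in a fixed band of q = (4π/λ)sin(θ/2), where λ is the wavelength and θ = arctan(r/L), for radius r and screen distance L.

Plot angles only where all four peaks are reproducible, form pairs about 180° apart, and tolerate small mask changes. Otherwise write "unresolved," because the lobes may still exist. Describe the artifact, control, and masks in your caption.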